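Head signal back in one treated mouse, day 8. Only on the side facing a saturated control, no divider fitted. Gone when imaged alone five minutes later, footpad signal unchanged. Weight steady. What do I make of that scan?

That is almost certainly light from the saturated control reflecting off your treated mouse. It appeared only on the facing side, there was no divider, and it vanished when the neighbour was removed. The unchanged footpad signal shows that luciferin was still available for the repeat, so a real head signal should have remained visible too. The steady weight fits with that.

Use the solo image for day 8, and keep the original with a note explaining the exclusion. I wouldn't score it as recurrence or give the mouse an extra anaesthetic to check. Carry on with the normal schedule, and reconsider only if head signal appears when it is imaged alone, or it loses weight or develops neurological signs.

For the next session, fit black dividers and image bright controls separately from treated animals. If dividers aren't available, folded matt black card works, once you've checked that it doesn't glow. The control's saturated reading will be an underestimate, so use an unsaturated exposure if you took one, or flag the value as a lower bound. Auto-exposure, a shorter exposure or lower binning will prevent that next time. It is also worth a quick look at any other mouse that lay beside that control, since weaker spillover can inflate a region's value without looking obvious.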